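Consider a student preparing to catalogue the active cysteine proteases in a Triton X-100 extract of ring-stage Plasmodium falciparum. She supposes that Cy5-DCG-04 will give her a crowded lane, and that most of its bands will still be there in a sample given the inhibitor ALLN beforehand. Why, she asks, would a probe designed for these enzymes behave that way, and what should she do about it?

In such extracts the standard probe, an ethyl ester, does attach to many proteins other than active cysteine proteases, and exposing it to base first reduces this. The ester group is the likely culprit, since base hydrolyses it to the free acid. That explanation is unproven, however, because base might instead destroy a reactive impurity.

The remedy works whichever is true. She should hold the probe in 10 mM NaOH and 10% DMSO for 1 h, label at 1 µM, and catalogue only the bands abolished by a 30 min preincubation with 10 µM ALLN.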